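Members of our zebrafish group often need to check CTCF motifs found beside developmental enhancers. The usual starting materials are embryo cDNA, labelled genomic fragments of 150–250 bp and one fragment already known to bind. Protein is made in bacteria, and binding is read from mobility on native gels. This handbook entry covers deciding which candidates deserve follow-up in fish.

1. Test full-length CTCF before rejecting any site with a fingers-only construct. The Drosophila finger domain can overlook real targets of the whole protein. That limited evidence does not establish the same behaviour in zebrafish, so compare both forms on your probes.

2. Prepare both as GST fusions and check their integrity. Bacteria can make the complete fly protein in active form, which makes ours worth attempting. Address degradation with cooler induction first.

3. Match molar amounts, calculating picomoles as nanograms divided by kDa. Equal masses would supply extra molecules of the fragment.

4. Titrate around 0.2 µg of the larger fusion, and use 3.5% native gels at 4°C to accommodate bulky complexes.

5. Run the established site to show activity, and free GST and irrelevant DNA to expose artefacts.

6. Accept shifts seen only with whole CTCF if those controls pass. Reject a candidate only when a full-length series shifts the established site and leaves the candidate free.

7. Follow up by chromatin immunoprecipitation, because bindable DNA may be unoccupied in embryos.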